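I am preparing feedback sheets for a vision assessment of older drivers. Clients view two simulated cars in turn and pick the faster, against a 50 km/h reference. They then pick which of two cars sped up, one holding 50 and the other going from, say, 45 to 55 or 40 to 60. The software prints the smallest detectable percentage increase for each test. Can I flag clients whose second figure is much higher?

Your speed increases straddle the 50 km/h reference, so rescore before flagging anyone. Clients can recognise the 40-to-60 car just by noticing that it finishes 20% faster than the other, although its own increase is 50%. Counting the entire increase makes equal sensitivity look about 1.4 to 2 times worse, and dividing by initial speed adds more.

At the same accuracy level, compare (final speed − 50)/50 with (test speed − 50)/50. Consider a specific difficulty with speed changes only when the confidence interval for the first divided by the second lies above 1.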